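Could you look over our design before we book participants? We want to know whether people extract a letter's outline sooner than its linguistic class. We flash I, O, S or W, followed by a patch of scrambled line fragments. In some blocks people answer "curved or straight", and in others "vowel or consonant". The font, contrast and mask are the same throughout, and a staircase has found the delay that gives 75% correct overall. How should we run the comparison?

Each answer in a masking task comes either from seeing the letter or from guessing. If your mask hides I and O best, people can say "vowel" whenever the screen seems empty. That trick cannot help with curvature, so the tasks could differ without any difference in processing. Your pooled staircase would conceal this.

First run a present/absent pilot with half the trials blank. Jitter the mask's position, and interleave the letters across delays from chance to ceiling. For every person, letter and delay, compute d′ = z(hit rate) − z(false-alarm rate) from the shared blanks, with bootstrap intervals.

Compare letters at the middle delays, especially checking whether the faint ones share an answer. Adjust each letter's contrast or stroke width and retest until detection is similar. Then keep each letter's settings for both tasks, at common delays that avoid floor and ceiling.

This remedy is reasoned but largely untested, so retain a detection block and inspect errors by letter. Even matched letters may require different features for the two judgements.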